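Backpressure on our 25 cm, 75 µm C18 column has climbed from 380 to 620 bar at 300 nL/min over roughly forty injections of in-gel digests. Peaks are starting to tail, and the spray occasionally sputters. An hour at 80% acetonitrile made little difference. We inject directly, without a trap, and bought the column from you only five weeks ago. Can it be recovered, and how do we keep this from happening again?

There's a fair chance of recovering it. My best bet is that fine gel particles have plugged the inlet, which acetonitrile won't fix. Next is accumulated detergent, stain or undigested protein, followed by a partly blocked emitter or transfer line.

To locate the restriction, depressurize and remove one component at a time, starting with the emitter if it's detachable, then read the pressure at 300 nL/min with the same solvent and temperature. If removing the emitter loses most of the extra 240 bar, replace it. If pressure stays high without the column, flush or replace the upstream line and check the valve. Try a fresh emitter regardless if the sputtering persists.

If it's the column, check its care sheet before reversing it, because many nano columns have no inlet frit and will lose their packing. Where permitted, backflush to waste at 100 to 150 nL/min for an hour or two. For a plain packed capillary, trimming 5 to 10 mm from the inlet bed often works, but don't cut one with integrated fittings. For adsorbed material, try equal parts isopropanol and acetonitrile with 0.1% formic acid for two hours, away from the source, starting at 100 nL/min and watching the pressure limit.

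Re-equilibrate and run a digest standard. Pressure within about 15% of the original, with normal peak shapes, is good enough. If tailing persists after remaking the inlet connection, replace the column. Send us the serial number, pressure traces and early and recent chromatograms before cutting anything, so we can review replacement options.

For prevention, desalt every digest on a C18 StageTip, which also catches gel fragments. After reconstitution, spin at 16,000 g for ten minutes and leave the bottom few microliters behind. Keep loads below about 1 µg, and add a trap or low-volume inline filter if cleanup isn't always practical. Log the starting pressure of each run and investigate a 10% rise, while the blockage is still easy to clear.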